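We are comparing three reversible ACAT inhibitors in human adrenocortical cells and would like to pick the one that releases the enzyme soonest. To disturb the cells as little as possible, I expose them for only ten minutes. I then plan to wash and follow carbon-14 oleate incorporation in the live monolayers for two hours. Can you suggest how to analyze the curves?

Even five minutes of inhibition builds up cholesterol near ACAT, so your curves would mix enzyme recovery with a substrate-driven overshoot. Make CHAPS lysates at each time instead. Reconstitute them in mixed micelles of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol, which swamps the cells' own supply, and assay with labeled oleoyl-CoA. Rank compounds by how soon protein-normalized activity returns to time-matched vehicle. Inhibition can withstand this handling, but include an unwashed dose series for each compound, because one that dissociates during dilution would falsely look fastest.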